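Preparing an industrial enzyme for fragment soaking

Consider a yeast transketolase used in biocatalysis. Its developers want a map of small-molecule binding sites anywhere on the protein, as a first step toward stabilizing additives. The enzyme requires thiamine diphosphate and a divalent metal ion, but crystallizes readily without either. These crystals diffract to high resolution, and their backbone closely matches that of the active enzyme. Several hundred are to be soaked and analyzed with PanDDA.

The telling detail is that these crystals lack thiamine diphosphate, which helps order the loops around it. Left free, such loops can differ from crystal to crystal while barely affecting resolution or overall superposition. PanDDA searches for density that departs from the average, so this variation can generate enough false events to ruin a screen.

An empty enzyme seems to offer more sites, but the extra pocket is a poor bargain, since ligands for a common cofactor's site tend to be unselective. Unless that pocket is the objective, co-crystallize with saturating cofactor and its metal ion. Estimate occupancy as L/(L + Kd), with L the free cofactor concentration in the drop. Exceeding 95% requires L above 19 times Kd. Omit substrates and inhibitors, and verify that cofactor density and loop order survive a mock soak.

This practice rests on limited experience with an NAD enzyme. Test it with about 40 solvent-only crystals and a few fragment soaks. Repeated events on the same loops, particularly without fragments, mean the background is still heterogeneous.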